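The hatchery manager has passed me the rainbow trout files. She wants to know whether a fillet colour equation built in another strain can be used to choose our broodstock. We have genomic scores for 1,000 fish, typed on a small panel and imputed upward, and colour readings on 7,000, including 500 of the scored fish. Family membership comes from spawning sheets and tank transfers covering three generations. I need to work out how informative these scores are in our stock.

If I hurried, I would give the score no residual and end up confusing record quality with prediction quality. A fish in the wrong family carries both a score and a colour that disagree with its supposed siblings. Imputation adds further noise. Hiding the noise in the genetic variance should lower the correlation, whereas ignoring positively correlated residuals should raise it. I cannot assume they cancel.

So my two-trait REML model must estimate the score's residual variance, the colour residual variance and, thanks to those 500 fish, their covariance. Both traits get pedigree-based animal effects, and colour also gets sex and harvest batch. I will read accuracy as cov(a,g)/√[var(a) × var(g)], taking a and g as the additive effects for colour and score.

Beforehand, a score-only run will supply starting values and a heritability, which I will report with standard errors throughout. A low value sends me back to tags, spawning sheets and imputation.

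My expectations about bias rest on reasoning alone, so a zero-residual rerun will show the sensitivity. Free residuals also cannot rescue an equation unsuited to our strain.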